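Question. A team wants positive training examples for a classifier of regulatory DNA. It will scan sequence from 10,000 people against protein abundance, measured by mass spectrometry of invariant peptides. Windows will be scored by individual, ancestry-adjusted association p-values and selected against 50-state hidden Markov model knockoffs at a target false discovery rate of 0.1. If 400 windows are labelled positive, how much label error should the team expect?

Model answer. Variants that alter antibody binding often mimic changes in protein abundance, but this assay uses no antibodies. The weak point is that the error rate comes from decoys, while the score responds to anything correlated with the item being tested. If decoys are less closely tied to the true causes than real items are, irrelevant items have an advantage, and too few decoys win to reveal how many have slipped through.

The decoys here are knockoff windows, and the favoured items are noncausal windows in linkage with regulatory variants. The nominal answer of 40 wrong labels may therefore be too low, and the classifier would be taught that more inert sequence is functional than the team has allowed for. No general factor converts 40 into the right number.

With marginal p-values, knockoffs from a 50-state hidden Markov model can run above the target for common and rare variants alike, probably through this imbalance. Sequential regression knockoffs stay on target in matching conditions, as far as simulation shows. The team should make five joint sets of these, regressing each variant in turn on correlated neighbours outside its tight linkage cluster and their existing knockoffs, then adding permuted residuals to the fitted values.

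It should then calibrate generator and score in combination, using hundreds of simulated traits on its own genotypes. Because a window beside a causal variant is still a wrong label, it should examine several distance tolerances, including zero. An estimate of about 40 is defensible only if the average false fraction holds at 0.1 under that strictest definition.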